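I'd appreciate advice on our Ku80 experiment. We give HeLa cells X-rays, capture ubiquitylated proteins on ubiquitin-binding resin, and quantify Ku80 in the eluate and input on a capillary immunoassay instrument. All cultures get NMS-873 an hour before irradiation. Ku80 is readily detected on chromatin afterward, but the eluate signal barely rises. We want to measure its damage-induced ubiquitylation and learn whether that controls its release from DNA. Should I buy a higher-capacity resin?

Test the dosing schedule before changing resin. Advance p97 inhibition can largely shut down a rapid ubiquitylation response, most likely because the cell's ubiquitin is already committed to conjugates it cannot clear. Ku80 could then sit on chromatin with little ubiquitin for any resin to bind. Swapping in a proteasome inhibitor carries the same risk.

First, leave out the drug and collect samples at, say, 5, 15, 30 and 60 minutes. Lyse under denaturing conditions, dilute enough for your nuclease and resin to work, and digest the DNA.

Second, use the best time to compare vehicle, your present schedule, and NMS-873 given at or shortly after irradiation. The last option rests on reasoning alone, so use it only if it yields more induced signal than vehicle.

Third, run sham-irradiated cells under every condition. Divide modified Ku80 in the eluate by Ku80 in the input, and set the sham vehicle ratio to one.

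Fourth, follow another protein whose ubiquitylation responds to X-rays in your cells, and ideally measure free ubiquitin. A parallel loss would suggest that the whole pool is short.

To study release, seek a ubiquitylation-deficient Ku80 that still binds Ku70 and DNA and leaves other damage-induced ubiquitylation intact. Compare it with wild-type rescue after removing the endogenous protein, using a conditional system because human cells need Ku80. Removal alone would eliminate all its functions at once. Finally, add NMS-873 to the mutant. Additional changes would reveal actions of the drug that do not require Ku80 modification.

I am extrapolating from whole-cell measurements of DDB2 and XPC after UV, where depletion remains an inference and other groups' findings are inconsistent. Ku80 may differ, especially at later times or in isolated chromatin, and the inhibitor is still a useful extraction block. Your side-by-side comparison will show which effect wins.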